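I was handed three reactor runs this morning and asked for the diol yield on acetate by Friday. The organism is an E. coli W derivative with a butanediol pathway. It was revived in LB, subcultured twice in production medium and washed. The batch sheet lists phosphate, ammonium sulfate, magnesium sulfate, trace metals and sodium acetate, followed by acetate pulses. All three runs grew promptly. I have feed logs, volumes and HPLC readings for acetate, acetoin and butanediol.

I first need to know what else could have become product. If a tank contains grams per liter of yeast extract, cells can thrive and make diols while acetate contributes almost nothing. In that case I would ask for an acetate-free run and propose moving to defined medium with a little aspartate and vitamins.

LB does contain extract, but two subcultures and a wash leave negligible carryover. On the batch sheet, acetate is the only carbon substrate, and the feed adds nothing else. This strain also starts growing without help. I can use the ordinary mass balance and leave the medium alone.

For each run, I will multiply concentrations by broth volumes. Acetate consumed is the starting mass plus the mass fed, less what remains and what left in samples. I must express the sodium salt as acetate throughout. Product formed is final acetoin plus butanediol, plus any removed in samples, less any present initially.

I will divide product formed by acetate consumed, confirm that it falls below the theoretical limit of about 0.37 g/g, and send the three yields with their mean.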